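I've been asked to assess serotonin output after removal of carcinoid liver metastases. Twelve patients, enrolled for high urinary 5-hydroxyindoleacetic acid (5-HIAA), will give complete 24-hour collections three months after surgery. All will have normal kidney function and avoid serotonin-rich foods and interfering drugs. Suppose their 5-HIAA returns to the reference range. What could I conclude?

Bananas and walnuts are everyone's first worry, but the dietary rules cover them.

What makes me pause is that I'd be judging a substance by its breakdown product. Such a reading needs both production and conversion, so an excess can hide if it leaves by another route. That may be why mice with serotonin-producing liver tumors can have nearly normal 5-HIAA while their right heart valves remodel. Laboratories disagree on this, so in mice I'd check 5-HIAA against urinary serotonin itself.

For the same trouble to arise here, much of the surplus would have to bypass 5-HIAA. But my subjects are people, in whom oxidation to 5-HIAA is the main route and the marker is standard.

I could therefore report a biochemical response, meaning that serotonin overproduction had fallen substantially. I'll order the routine 24-hour 5-HIAA assay and compare each result with that patient's preoperative value.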